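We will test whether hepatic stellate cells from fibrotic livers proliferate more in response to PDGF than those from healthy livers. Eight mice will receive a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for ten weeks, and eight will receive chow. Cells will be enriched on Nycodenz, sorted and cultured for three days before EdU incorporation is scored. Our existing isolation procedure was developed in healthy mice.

**Preventing sample loss.** Simply excluding contaminated cultures could eliminate the whole diet group, because these livers probably harbour gut-derived bacteria. Both groups will therefore receive penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) in all buffers from digestion through sorting, with antibiotics maintained after plating. Effects on proliferation are unknown, so conclusions will apply to cells handled this way.

**Pilot.** We will first monitor cultures from one extra animal per diet and a cell-free buffer well daily. Bacteria appearing only with CDAHFD will prompt 16S qPCR on liver tissue.

**Populations.** Droplet loss will not define disease, since these livers also yield hypertrophied, droplet-rich cells. We will separate these from blue-only cells by green autofluorescence at 488 nm excitation, using chow to set the threshold. Given their fragility, sorting will use a 100 µm nozzle at 25 psi, and seeding will follow manual viable counts. Their stellate identity remains provisional pending desmin, CD45 and F4/80 co-staining.

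**Outcome.** For each mouse and population, we will subtract the vehicle EdU-positive fraction from the PDGF fraction, then compare each diet population with chow.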